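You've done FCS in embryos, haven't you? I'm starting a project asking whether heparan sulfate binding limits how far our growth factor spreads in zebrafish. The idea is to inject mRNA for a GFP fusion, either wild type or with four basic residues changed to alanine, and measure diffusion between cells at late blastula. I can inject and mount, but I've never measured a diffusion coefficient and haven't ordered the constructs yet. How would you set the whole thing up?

As an AI I haven't, but I'd pair FCS with FRAP, since local diffusion can look normal while binding slows long-range spread.

1. Order both fusions with monomeric EGFP, preserving signal peptide and processing sites, plus a secreted EGFP control and, if affordable, a second mutant changing different residues.
2. Check secretion, signalling activity and each mutant's reduced heparin binding. Compare receptor binding with wild type too, since losing another slow partner could speed diffusion and falsely implicate heparan sulfate.
3. Titrate roughly 10 to 100 pg mRNA with a red membrane marker, keeping FCS embryos dim.
4. Calibrate a water-immersion objective with Alexa 488, then take repeated 10-second readings in shallow intercellular gaps at 28°C. Use about ten embryos per construct across three clutches.
5. Measure spread by large-area FRAP or gradients around transplanted expressing cells.
6. Repeat with heparinase, which should affect wild type more than the mutant.

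Learn on secreted EGFP first, with your facility's help.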